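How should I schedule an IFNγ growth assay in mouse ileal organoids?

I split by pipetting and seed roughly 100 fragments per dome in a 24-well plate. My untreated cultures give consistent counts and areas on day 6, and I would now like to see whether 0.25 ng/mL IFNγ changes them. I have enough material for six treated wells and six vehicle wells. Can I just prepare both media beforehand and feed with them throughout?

Most people would put IFNγ straight into the first feed, but even your dose reduces establishment in freshly broken fragments. That looks like poor growth, and vehicle wells cannot correct it because injury and cytokine interact.

Start every well in cytokine-free medium and wait at least 90 minutes, equally for all. The next day is convenient. Count, dose, refresh after two days and withdraw after four, since five can deplete stem cells. The timing evidence comes from one laboratory, so pilot immediate and delayed dosing, each against vehicle.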